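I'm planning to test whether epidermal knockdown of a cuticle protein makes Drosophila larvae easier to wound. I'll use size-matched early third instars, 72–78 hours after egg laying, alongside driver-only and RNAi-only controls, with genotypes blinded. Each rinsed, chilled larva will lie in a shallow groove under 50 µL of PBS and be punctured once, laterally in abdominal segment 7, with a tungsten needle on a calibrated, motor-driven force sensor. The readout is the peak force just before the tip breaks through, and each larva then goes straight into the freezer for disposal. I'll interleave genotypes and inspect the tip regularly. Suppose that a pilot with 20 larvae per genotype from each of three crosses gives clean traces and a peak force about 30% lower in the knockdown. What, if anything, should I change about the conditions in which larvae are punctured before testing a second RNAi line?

Your measurement is over the moment the tip breaks through, which removes most of the reasons to worry about these conditions. The PBS will dilute escaping hemolymph and could disturb clotting, while chilling will slow melanization and repair. Those effects would matter if you were scoring healing or survival, but they cannot alter a force already recorded from a larva that then goes into the freezer.

That leaves effects before puncture. Water softens cuticle, and a knockdown cuticle might take it up more readily. However, these larvae have spent their lives in wet food, so a rinse and brief immersion should keep them near their usual state. Puncturing them dry would risk unequal water loss between genotypes. The drop also pulls on the needle through surface tension, but I would expect a small, smooth offset shared by all groups, quite unlike the sharp fall at breakthrough.

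Chilling relaxes the body wall muscles and may stiffen the cuticle somewhat, so the absolute force could differ from that in a warm, crawling animal. All genotypes get the same treatment, though, and letting them contract against the needle would probably add more confusion than it removed. The groove affects how the body deforms, but size matching and a fixed puncture site should keep that support comparable. A gradually blunting tip is unlikely to produce a 30% difference across three crosses when you are interleaving genotypes and inspecting it.

The remaining doubts mostly concern the genetics. GAL4 itself can affect the epidermis, and an insertion can disturb a neighboring gene, which your two controls largely address. The hairpin could also silence an unintended transcript, and a second line against a different part of the gene is the right test of that.

I am fairly confident that such a pilot would reflect a body wall that punctures at a lower force. I would change nothing, and test the second line under the same conditions.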